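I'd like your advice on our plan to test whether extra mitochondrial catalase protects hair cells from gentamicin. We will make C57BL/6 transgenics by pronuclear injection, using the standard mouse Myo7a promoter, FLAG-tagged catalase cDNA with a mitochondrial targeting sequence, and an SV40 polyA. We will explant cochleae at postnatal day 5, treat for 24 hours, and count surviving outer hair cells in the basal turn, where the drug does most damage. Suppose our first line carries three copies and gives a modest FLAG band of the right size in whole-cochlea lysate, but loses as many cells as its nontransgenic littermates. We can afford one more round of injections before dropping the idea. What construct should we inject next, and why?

Your band shows that the line makes full-length protein somewhere in the cochlea. Your endpoint, though, depends on how much is in basal outer hair cells at day 5, and those contribute very little to a whole-cochlea lysate. Inner hair cells and apical outer hair cells could supply the entire signal.

That makes the promoter important. A Myo7a fragment is useful as a hair cell driver because it distinguishes hair cells from their neighbours, which doesn't require equal activity in all of them. The native gene has alternative start sites and regulatory elements that a short fragment may omit. Abundant endogenous myosin VIIa therefore doesn't guarantee transgene expression, and my concern is that this fragment favours inner and apical cells and is weakest exactly where you count.

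Three copies or a poor insertion site could also limit expression. But extra copies often bring silencing, and a new insertion wouldn't reliably repair a gradient built into the promoter. The correctly sized band argues against a gross problem with the coding sequence or polyA. It doesn't prove mitochondrial import or activity, but catalase with a conventional targeting sequence is a reasonable design, so I wouldn't spend the last round on that. The strain's age-related hearing loss comes too late to explain this result.

Catalase might simply fail to protect, but this line can't tell you that without evidence that the vulnerable cells contained it. Prestin regulatory sequences would target outer hair cells, though their activity is still rising at this age. CAG should be active early and doesn't depend on cochlear position. It sacrifices cell specificity, which is acceptable when you first need to know whether protection occurs at all, especially in explants.

I would inject CAG, including its intron, driving the same tagged mitochondrial catalase. Because CAG lines can be mosaic, choose among the founders' offspring by staining day 5 whole mounts for mitochondrial FLAG in basal outer hair cells, with your existing line alongside. I am fairly confident this gives a better test, moderately confident the promoter was the problem, and much less sure that catalase will protect.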